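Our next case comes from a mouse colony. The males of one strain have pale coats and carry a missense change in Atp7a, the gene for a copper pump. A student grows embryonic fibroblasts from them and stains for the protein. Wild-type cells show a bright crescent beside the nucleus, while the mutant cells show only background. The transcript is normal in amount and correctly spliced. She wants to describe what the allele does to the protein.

That crescent appears because a modest amount of ATP7A is packed into the trans-Golgi network. Spread the same molecules across the cell and they sink towards background. You can watch this happen by giving wild-type cells copper, which disperses the protein and makes the staining very faint.

So can she write "degraded"? She cannot, because her microscope gives much the same picture for lost protein and scattered protein. With normal RNA, her first guess should be that the pump is present and fails to gather at the Golgi.

The experiment that decides it is a Western blot. She should run equal amounts of mutant, wild-type and Atp7a-deleted lysate together. A normal band means that localisation has failed. A weak or missing band makes instability plausible, and she can then compare cultures grown at 30 °C and 37 °C on one blot. More protein in the cooler culture supports a folding defect.

Bear in mind that this first guess comes from only a few human lines, so let the mouse blot have the last word.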